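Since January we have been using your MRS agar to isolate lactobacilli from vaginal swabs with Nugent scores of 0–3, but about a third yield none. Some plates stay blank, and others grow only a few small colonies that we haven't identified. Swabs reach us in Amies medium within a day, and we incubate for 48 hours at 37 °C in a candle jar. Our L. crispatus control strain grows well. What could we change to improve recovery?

The likeliest explanation is Lactobacillus iners, which often dominates these swabs but grows poorly or not at all on MRS. Your L. crispatus control wouldn't reveal that gap.

- Add Columbia agar with 5% sheep blood alongside MRS, with an L. iners control.
- Incubate both anaerobically at 37 °C for 48 to 72 hours, holding negatives for five days, since some strains struggle in a candle jar.
- Identify the small colonies, including pinpoint ones on blood, by MALDI-TOF or 16S sequencing. L. iners can look Gram-variable and coccobacillary, so it is easily discarded.

Plate your next 10 to 20 swabs on both media and freeze an aliquot of each. If both stay blank, run L. iners qPCR on the aliquot, shorten transport and ask about recent antibiotics. If an occasional swab grows mainly Enterococcus or Staphylococcus, it may have few lactobacilli to recover, since these uncommon communities often score 0–3 too.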